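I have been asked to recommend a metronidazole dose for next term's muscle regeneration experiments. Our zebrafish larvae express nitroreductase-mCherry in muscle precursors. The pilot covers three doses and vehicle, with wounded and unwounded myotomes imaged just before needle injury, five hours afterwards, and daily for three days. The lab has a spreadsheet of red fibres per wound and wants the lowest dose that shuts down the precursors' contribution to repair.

Normally I would choose the dose where red fibre counts bottom out, but that treats every red fibre as a fusion product. Killed precursors probably release mCherry that enters injured fibres, briefly colouring them without any fusion. An effective dose could therefore look inadequate, and I would recommend more drug than we need. Subtracting vehicle or unwounded counts cannot fix this, because the labelling requires ablation and injury together.

I need to rebuild the spreadsheet from individual fibre histories. Fibres already red before injury come out. So do those that light up within hours, only at wounds in treated larvae, and then fade. I will report both groups and keep only fibres gaining lasting label from roughly one to two days, taking the exact window from the vehicle series.

Then I can choose the lowest tolerated dose that strongly suppresses this last group. I will back it with counts of intact mononucleate precursors, omitting fast-moving, debris-filled phagocytes, and check an independent reporter for unlabelled survivors. The bias has no established size, so I will compare the dose rankings before and after exclusion.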